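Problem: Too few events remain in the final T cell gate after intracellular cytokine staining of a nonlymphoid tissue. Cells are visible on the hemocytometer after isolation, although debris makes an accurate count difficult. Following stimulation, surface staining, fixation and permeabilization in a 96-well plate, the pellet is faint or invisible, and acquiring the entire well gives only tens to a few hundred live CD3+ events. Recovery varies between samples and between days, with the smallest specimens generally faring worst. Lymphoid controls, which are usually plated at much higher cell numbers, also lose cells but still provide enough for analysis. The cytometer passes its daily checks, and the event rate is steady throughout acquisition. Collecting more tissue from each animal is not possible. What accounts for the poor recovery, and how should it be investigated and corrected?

The likeliest cause is cumulative wash loss from a small starting population, since sparse, fixed cells pellet poorly. Death during stimulation comes next, followed by overestimated starting yield and CD3 downregulation.

To distinguish these, count live CD45+ and CD3+ cells with beads after isolation, stimulation and permeabilization, using equal aliquots of pooled tissue.

For wash losses, use V-bottom plates, spin fixed cells at 800 g for five minutes, leave 20 µL behind and add 200,000 labeled carrier splenocytes. If cells die in culture, digest more gently and shorten stimulation to three hours. For mouse dura specifically, stimulating the tissue whole before digestion may improve survival, so compare live counts with both orders. Low initial counts call for optimizing digestion and omitting gradients, while dim CD3 can be stained after permeabilization.

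If events remain scarce, pool animals within groups, treating each pool as one replicate.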